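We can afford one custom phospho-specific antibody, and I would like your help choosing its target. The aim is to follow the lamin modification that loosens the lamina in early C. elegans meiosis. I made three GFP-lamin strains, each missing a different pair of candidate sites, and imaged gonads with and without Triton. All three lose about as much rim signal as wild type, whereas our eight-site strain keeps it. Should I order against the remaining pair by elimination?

Numbers like yours arise when detergent carries away whatever lamin is held loosely enough to dissolve. Each double mutant keeps six sites, whose phosphorylation may allow that loss without supporting the usual migration from rim to interior. You therefore have not eliminated any pair.

Hold the order and reopen the images taken without Triton.

1. Select equatorial sections with measurable interior signal, avoiding projections.
2. Compute each nucleus's rim-to-interior ratio after subtracting background from both mean intensities.
3. Within each gonad, divide the average for crescent-shaped transition-zone nuclei by the mitotic average.
4. Compare these per-gonad values with wild type, which should be below 1, and add gonads if the scatter demands it.

Shortlist any pair whose mutation pushes the value toward 1, and test the fourth pair by both assays too. Several may contribute. This ratio has been tried on few mutants, so seek corroboration, such as increased peripheral heterochromatin. Neither assay shows that a residue is actually phosphorylated, so look for mass spectrometry evidence before spending the money.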